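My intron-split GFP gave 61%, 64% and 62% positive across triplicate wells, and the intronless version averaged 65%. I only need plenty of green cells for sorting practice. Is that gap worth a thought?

No. Your split GFP averages about 62%, and a gap of roughly three points is the same size as the spread among your wells. Ordinary differences between DNA preps or transfection mixes can easily produce that, and either construct gives you plenty to sort.

Transfect the same way and harvest at 24 to 48 hours. Resuspend at around 5 million cells per mL in PBS with 2% FBS and 1 to 2 mM EDTA, strain just before sorting, and bring untransfected cells to set the gate. Collect into tubes containing medium, then rerun a little of the sorted sample to see how clean your sort was.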